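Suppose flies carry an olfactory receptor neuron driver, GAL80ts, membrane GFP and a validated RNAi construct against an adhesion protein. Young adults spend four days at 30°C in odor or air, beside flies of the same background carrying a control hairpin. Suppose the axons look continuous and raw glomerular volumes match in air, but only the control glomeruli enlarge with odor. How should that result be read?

Each measured volume arises from a starting size, any effect of warmth, any baseline effect of the construct, and any growth caused by odor. Call the first three B, H and C, and call growth G in controls and K in knockdown flies.

The controls then measure B + H in air and B + H + G in odor. Knockdown flies measure B + H + C and B + H + C + K. Subtracting air from odor gives G and K, so the effect on growth is K − G. Comparing the raw air volumes gives C, which here is about zero.

This arithmetic cannot say why K is small if the effector also injures the cells. That difficulty arises with tetanus toxin light chain, which can damage fly olfactory receptor axons even when induced only in adults. These flies express a hairpin without that toxin, so ordinary 30°C induction is appropriate, and the matched controls account for the heat.

Estimate K − G as the genotype-by-odor interaction, with its confidence interval. If it lies clearly below zero, conclude that the knockdown reduces odor-induced growth.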